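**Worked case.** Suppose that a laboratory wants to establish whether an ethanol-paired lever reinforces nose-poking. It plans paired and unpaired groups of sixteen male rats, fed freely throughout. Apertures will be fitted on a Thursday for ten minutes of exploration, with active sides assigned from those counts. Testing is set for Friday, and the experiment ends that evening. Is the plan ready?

Notice that the subjects get just one opportunity to discover what their action does. Knowing a device is different from knowing its consequences, and a measurement made during that discovery can underestimate the eventual preference. Thursday introduces the apertures, but only Friday connects them with the lever. The controls protect against a false positive while leaving a false negative entirely possible.

For ethanol cues, the first test can be blank even after brief habituation, and exploration remains an unproven explanation. Preference may occur only in some subsequent sessions, and only in sign-trackers, the rats that engage the lever in training. This may not hold everywhere, as other laboratories commonly detect food-cue effects in one session.

The laboratory should check by moving habituation to Monday and testing daily, without ethanol, from Tuesday to Friday. It should identify sign-trackers beforehand and plan corrected comparisons of active minus inactive pokes across sessions: paired against unpaired, and sign-trackers against other paired rats.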